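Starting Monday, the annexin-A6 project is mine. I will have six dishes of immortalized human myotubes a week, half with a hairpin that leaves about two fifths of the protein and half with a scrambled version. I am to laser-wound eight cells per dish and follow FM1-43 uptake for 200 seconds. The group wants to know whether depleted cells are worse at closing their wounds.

I should expect to be unable to call about half these traces, so obvious failures could give too mild an answer. Within an hour, however, most injured knockdown cells detach, whereas controls mostly stay. Since labs get differing results, I'll test that here.

I'll order gridded dishes, chart targets and untouched neighbors in both groups, and tally every absence at one hour. Absence alone won't prove a wound stayed open, so I also need a viability stain. If my traces are equivocal and the additional loss needs injury, I'll show the group loss, viability and dye results together.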